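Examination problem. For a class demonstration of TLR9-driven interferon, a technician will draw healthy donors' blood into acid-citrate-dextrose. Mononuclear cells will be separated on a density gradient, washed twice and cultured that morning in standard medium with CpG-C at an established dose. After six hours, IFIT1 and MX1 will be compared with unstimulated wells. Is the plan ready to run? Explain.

Model answer. Freezing can damage the interferon-producing plasmacytoid dendritic cells, but these cultures are fresh. The combination of citrated blood and an oligonucleotide also invites thought, since a reagent's effect can depend on the material around it. In such blood at six hours, CpG-C and ORN-8L can induce predominantly IL-1/NF-κB genes without interferon, unlike the small molecules R837 and R848, which induce interferon signatures. Findings are mixed, so anyone stimulating whole blood should check with a pilot.

Whatever its cause, that problem requires stimulation in whole blood. Here the plasma, anticoagulant, red cells and most granulocytes are removed before CpG-C is added, leaving the preparation in which it is known to induce interferon. The plan is ready. Run it as written, and expect both genes to rise above the unstimulated wells.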